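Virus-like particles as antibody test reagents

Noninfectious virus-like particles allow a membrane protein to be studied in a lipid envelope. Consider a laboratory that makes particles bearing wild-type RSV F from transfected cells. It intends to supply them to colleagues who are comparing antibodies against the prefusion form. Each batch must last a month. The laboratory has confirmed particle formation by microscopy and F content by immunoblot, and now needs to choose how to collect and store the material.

Most people would put the particles in the refrigerator untreated, reasoning that avoiding chemicals keeps proteins native. Wild-type F, however, refolds spontaneously and cannot return. On RSV A2 virions, sonication can leave little prefusion F, and about three days at 4 °C removes nearly all of it. Neither particle counts nor immunoblots reveal this change. The safer course is gentle collection followed at once by use or mild fixation.

Begin by making conformation measurable. Set up a sandwich ELISA with a capture antibody that obstructs neither AM22, which is prefusion-specific, nor motavizumab, which binds both forms. Run dilutions of the particles and of stabilized prefusion protein. For each detector, select an absorbance in the linear range and calculate:

Concentration = standard concentration at that absorbance × sample dilution factor at that absorbance.

The relative prefusion level is the AM22 concentration divided by the motavizumab concentration. Use it to choose among collection times, clarifying each sample cold, without sonication, and assaying it immediately.

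Material intended for storage must be fixed while fresh, since crosslinking only holds what remains. Incubate portions with graded formaldehyde for 12–24 hours at room temperature, leaving one untreated. On virions, roughly 0.016–0.18% is useful. Expect continued decay at about 0.01% or less, and little binding by either detector at about 0.27% or more. These boundaries are thinly supported and may differ for virus-like particles. Choose the center of the range in which your own particles keep both a high ratio and their total F, noting whether concentrations refer to formaldehyde or formalin.

Dialyze into high salt, such as 550 mM sodium chloride, since low ionic strength may encourage refolding, and freeze at −80 °C. Finally, follow fresh, aged and fixed portions over the month. If AM22 still detects the standard, selective loss of its signal means conformational change. Loss of both signals points to excessive fixation, missing antigen or capture failure.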